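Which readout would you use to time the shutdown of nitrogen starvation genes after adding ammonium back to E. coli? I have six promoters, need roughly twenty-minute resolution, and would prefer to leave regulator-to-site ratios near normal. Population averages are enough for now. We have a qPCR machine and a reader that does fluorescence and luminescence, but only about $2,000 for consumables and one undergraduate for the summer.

I'd use RT-qPCR on the native transcripts. It needs no cloning, leaves regulator-to-site ratios untouched, and follows shutdown closely because most E. coli mRNAs last only a few minutes. Six genes should fit both your budget and one summer.

- Grow cells in glucose minimal medium with about 2 to 3 mM ammonium chloride as the only nitrogen source. Wait until 20 to 30 minutes after growth stops, then split the culture and give one half 15 mM ammonium chloride and the other water.

- Sample just before addition and at 5, 10, 20, 40 and 60 minutes. The early points matter because Ntr promoters may be largely off by twenty minutes. Three biological replicates, with starved controls at 20 and 60 minutes, make 24 samples.

- Pipette 1 mL straight into RNAprotect or one-fifth volume of ice-cold 5% phenol in ethanol. Spinning live cells first lets the RNA change while you wait.

- Extract, treat with DNase, and reverse transcribe equal amounts of RNA with random hexamers. Use 80 to 150 bp amplicons near the 5' ends, check primer efficiencies, and include no-RT controls.

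- Test two or three reference genes across the shift and keep the steadiest two. Ammonium restarts growth, so the usual housekeeping genes may move.

Six targets and two references in duplicate come to about 400 reactions before controls. At 10 µL with SYBR mix, expect roughly $1,000 to $1,500 including extraction, reverse transcription and primers. Have the student start with one culture and a strong responder such as glnK.

The curves reflect both promoter shutoff and mRNA decay. If you need to separate them, add a rifampicin series to estimate decay. Also check for overlapping promoters, as at glnA, where the coding region reports their sum.

Single-copy luxCDABE fusions become the better choice if you later want dozens of conditions, although refeeding itself changes light output and needs a constitutive control. I'd skip GFP here, since stable versions linger and destabilized ones are often too dim at single copy.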